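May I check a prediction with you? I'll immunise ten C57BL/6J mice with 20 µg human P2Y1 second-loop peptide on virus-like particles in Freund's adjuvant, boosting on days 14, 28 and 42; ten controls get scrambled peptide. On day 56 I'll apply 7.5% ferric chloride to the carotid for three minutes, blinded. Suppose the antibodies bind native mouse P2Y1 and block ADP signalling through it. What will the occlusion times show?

Platelets use P2Y1 to mobilise calcium, change shape and begin aggregating in response to ADP. Ferric chloride thrombi depend on that amplification, and by two weeks after your last boost, circulating antibody should be plentiful.

One alternative is that antibody-coated platelets get cleared, delaying occlusion through a low count. However, P2Y1 is very sparse, at roughly a few hundred copies per platelet or fewer, compared with tens of thousands for the glycoproteins usually targeted in immune thrombocytopenia. That makes it a poor target for Fc-mediated clearance. Counts would also have to fall steeply, by roughly 70 to 80% or more, to impair carotid occlusion much, and that is unlikely here. A blood count on day 56 would document this. Freund's adjuvant can itself alter platelets and fibrinogen, but that affects both groups, provided the controls get the same particles and adjuvant.

A strong injury could also mask the effect, since thrombin and P2Y12 signalling remain intact. Your 7.5% for three minutes is moderate enough that ADP amplification should still matter, so I would expect those pathways to limit the protection without erasing it.

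I expect longer occlusion times in the P2Y1-immunised mice, attributable mainly to receptor blockade. As rough estimates, controls should occlude in 5 to 12 minutes and immunised mice should take around one and a half to three times as long, with more scatter and episodes of reopening. Some may stay patent throughout observation, so record those as censored at your cutoff.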